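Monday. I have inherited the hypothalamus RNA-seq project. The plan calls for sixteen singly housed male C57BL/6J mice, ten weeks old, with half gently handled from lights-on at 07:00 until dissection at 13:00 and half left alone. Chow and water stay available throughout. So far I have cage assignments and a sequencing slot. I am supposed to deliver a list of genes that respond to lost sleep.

I should first pilot spillage-corrected intake and weight, comparing each mouse with its own 13:00 mean from two baseline days. Handled mice can drop about 5% despite chow, so my list could include hunger genes. Labs disagree, which means checking our colony.

If weight falls, pair-feeding won't equalize energy balance. I'll add sleepers fasted to a matching loss and look for genes differing from both controls, or supplement during handling with diet-matched sleepers. If intake rises, I'll match it or pull everyone's food. I'll still watch weight, since bigger meals can leave a deficit.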